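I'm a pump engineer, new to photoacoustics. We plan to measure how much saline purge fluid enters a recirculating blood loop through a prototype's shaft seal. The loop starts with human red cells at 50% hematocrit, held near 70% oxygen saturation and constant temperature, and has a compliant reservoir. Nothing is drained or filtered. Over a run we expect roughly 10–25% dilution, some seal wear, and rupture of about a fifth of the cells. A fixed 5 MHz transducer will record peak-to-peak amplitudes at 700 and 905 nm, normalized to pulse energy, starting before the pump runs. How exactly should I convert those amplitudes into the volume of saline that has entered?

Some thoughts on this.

What would the usual conversion be? Amplitude is taken as proportional to hemoglobin concentration. Saline volume is then the starting volume times the quantity initial amplitude over current amplitude minus one. Does the loop support that bookkeeping? Yes. Hemoglobin stays inside, and the reservoir accepts the extra volume. Steady saturation and temperature remove two sources of drift.

But does amplitude track only concentration? That requires the light distribution and sound generation to stay otherwise unchanged. Here a fifth of the cells burst. Their hemoglobin still absorbs, but intact cells scatter strongly at both wavelengths. Rupture changes that scattering, and so changes where light is deposited. It also turns small concentrated absorbers into a uniform solution, which can change the acoustic signal. I therefore expect amplitude to shift even with no leak. I cannot confidently give the size or direction for this geometry.

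Would that matter? Adding 10% to the volume lowers concentration by about 9%. A further 5% amplitude loss would make that leak read as roughly 16%.

Can the second wavelength rescue it? Probably not. Dilution and rupture both affect both channels, and their ratio largely cancels dilution. Seal debris may add another unknown, especially if a face is carbon. A calibration made by diluting intact cells would miss both effects.

I am fairly sure these two amplitudes alone cannot give a trustworthy volume, so I would use them only as a trend. Take tiny, well mixed samples before and during the run. Measure total hemoglobin with a laboratory method that lyses every cell, clearing debris after lysis. Then calculate saline volume as V0 × (C0/C − 1), where V0 is the starting loop volume and C0 and C are the initial and current total hemoglobin concentrations. Do not substitute hematocrit, because rupture lowers that too.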